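An anatomist mapping a fish retina naturally assumes that few visible cells means few cells. However, clinging eye jelly leaves the cells beneath it weakly stained, probably making a continuous dense band look broken. More generally, anything shielded from a reagent is liable to be undercounted.

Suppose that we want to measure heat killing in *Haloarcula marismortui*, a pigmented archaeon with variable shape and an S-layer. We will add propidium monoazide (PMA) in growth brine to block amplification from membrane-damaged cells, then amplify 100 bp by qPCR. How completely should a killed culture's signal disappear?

Here too, a covering separates stain from target. If the protein S-layer acts as the jelly does, dead cells will be undercounted and much of their signal will persist as false survival. For *Haloarcula* this is a suspicion, drawn from *Halobacterium*, where the layer apparently restricts entry and salt also weakens PMA.

Removing this covering must leave cells intact. *Halobacterium* tolerates 2 M NaCl, 25 mM KCl and 15% sucrose, and 10 minutes with 5 mM EDTA in that buffer disaggregates its layer without costing live signal. With a 580 bp target, killed cells then shift over 10 cycles, compared with about 6 without EDTA or 3 at 100 bp. Pilot the whole combination on *Haloarcula*, accepting it only if live cells round up and barely shift while killed cells reach 10 cycles.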